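Offering beads to white blood cells with a tiny pipette is meant to reveal how well different coatings provoke engulfment. Yet the cells readily take both antibody-coated and complement-coated beads, whereas in a shaken suspension many of the latter stay stuck outside. The pipette's firm, lingering contact possibly does part of the coating's work.

The difficulty is a general one. A test that gives every candidate a lot of help may show that all can succeed, while saying little about which is best.

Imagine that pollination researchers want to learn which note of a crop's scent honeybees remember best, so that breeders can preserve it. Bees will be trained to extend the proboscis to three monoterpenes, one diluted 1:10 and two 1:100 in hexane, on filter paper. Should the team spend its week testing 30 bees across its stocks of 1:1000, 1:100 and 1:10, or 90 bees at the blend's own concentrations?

The second design ranks candidates by success or failure under favourable conditions alone, where a weak contender can do as well as a strong one. Each memory is like a bead coating, and a powerful whiff supplies the helping hand. Bees can respond to all three notes about as often as to the whole scent, probably because even a dim memory suffices. Tripling their number would measure that tie more precisely, and breeders might be told that any note will do.

The team should take the first design. Unequal learning that is invisible at training concentrations can appear about tenfold below the weakest of them, here 1:1000. That figure comes from limited evidence, so it needs a pilot, along with a check that other bees can learn and tell apart such faint odours. Then the team should test all three notes, working from weakest to strongest, and see which still rivals the whole scent at 1:1000.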